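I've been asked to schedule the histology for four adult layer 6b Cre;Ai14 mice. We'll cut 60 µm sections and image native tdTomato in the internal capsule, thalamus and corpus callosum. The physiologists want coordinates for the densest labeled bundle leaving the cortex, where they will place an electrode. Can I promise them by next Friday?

One labeling strength for several tracts makes me pause, since whatever falls below threshold looks like nothing at all. In culture, a dose of guidance protein that repels one kind of neuron can leave another seemingly indifferent, though it responds to five times as much. Likewise, Ai14 can display thalamic fibers while missing callosal ones, probably because they're thin or scattered. To call a pathway absent, I'd need strong Cre-dependent viral labeling in one hemisphere and a search of tract and target, adding about a month.

But they want the densest bundle, which is what this reporter shows well. I may miss sparse axons, and finding them wouldn't move the electrode. I'll section on Monday, image midweek and send coordinates on Friday.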